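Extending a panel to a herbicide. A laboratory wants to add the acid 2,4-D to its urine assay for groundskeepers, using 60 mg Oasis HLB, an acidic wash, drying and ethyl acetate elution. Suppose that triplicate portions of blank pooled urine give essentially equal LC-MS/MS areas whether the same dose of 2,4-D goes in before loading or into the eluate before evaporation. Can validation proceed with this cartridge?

The equal areas settle the matter. Recovery is 100 times the area for analyte added before extraction divided by that for analyte added afterward, which here is about 100%.

An added acid deserves this check because the same protocol loses most 4′-hydroxy-3-phenoxybenzoic acid, a compound that 30 mg Bond Elut Plexa recovers fully. Acidity alone does not predict such losses, however, and this herbicide leaves nothing for another sorbent to win back. The laboratory should keep HLB and continue with ordinary validation.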